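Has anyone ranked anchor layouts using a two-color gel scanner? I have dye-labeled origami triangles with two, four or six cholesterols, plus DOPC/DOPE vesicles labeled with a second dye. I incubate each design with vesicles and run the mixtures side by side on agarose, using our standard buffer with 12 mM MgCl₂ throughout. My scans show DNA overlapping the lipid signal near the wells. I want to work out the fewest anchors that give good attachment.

Best answer: DNA held on a vesicle by magnesium bridges appears in the same place on a gel as DNA held by cholesterol. A second color cannot distinguish them, so weak layouts may look better than they are. Spiking the tubes with NaCl is not a dependable cure, as sodium spreads away after loading and the tank supplies fresh magnesium. You need to take magnesium out of every solution in the assay.

1. Fold an additional triangle with no cholesterol.
2. Move every design into 50 mM HEPES, 500 mM NaCl, pH 7.6, so that sodium takes over stabilization. Use prerinsed 100 kDa filters and five 400 µL washes, each spun for roughly two minutes at 1,500 × g.
3. Inspect the triangles by atomic force or electron microscopy. If they are damaged, try extra NaCl before restoring the minimum magnesium needed, and retest the zero-anchor design each time.
4. Prepare fresh vesicles in the exchange buffer.
5. Hold each design at one concentration within 2–5 nM, and add 0, 10, 25, 50, 250 or 500 µM lipid. The zero-anchor design needs only the two extremes. Allow an hour at room temperature, or more if binding keeps growing.
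6. Use 0.5× TAE without magnesium for both the 1.5% gel and the tank. Surround the tank with ice water and apply about 65 V for 90 minutes.
7. In the DNA channel, divide each free-band intensity by that design's no-lipid value, then subtract the ratio from one to obtain the bound fraction.

Rank the layouts only if their bands are defined and shift progressively while the zero-anchor triangle stays put. Support for this procedure is qualitative, and labs do not all agree. Check how much bridging matters for you by rerunning the zero-anchor control with 10 mM MgCl₂ everywhere. If your eventual application needs magnesium, measure attachment under those conditions separately.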